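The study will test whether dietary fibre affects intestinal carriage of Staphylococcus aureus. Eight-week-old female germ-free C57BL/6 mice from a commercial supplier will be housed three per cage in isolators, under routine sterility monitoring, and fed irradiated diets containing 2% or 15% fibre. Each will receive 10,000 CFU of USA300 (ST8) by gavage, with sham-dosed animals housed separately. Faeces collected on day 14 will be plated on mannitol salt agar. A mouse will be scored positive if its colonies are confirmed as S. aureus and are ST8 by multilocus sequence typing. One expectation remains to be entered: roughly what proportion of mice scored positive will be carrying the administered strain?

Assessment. The score identifies a sequence type, whereas the expectation concerns one strain. ST8 includes lineages other than USA300, and seven housekeeping loci cannot separate them. In people or conventionally housed animals that gap could matter. Here its importance depends on whether a second ST8 strain has any realistic way into the mice.

Prior carriage is the first candidate. Laboratory mice from commercial colonies can harbour S. aureus, but these animals are germ-free, and a resident staphylococcus would grow readily in routine sterility cultures. Introduction during the study is the second. Handlers can carry ST8, and an empty gut is easily colonised, yet the organism would have to cross the isolator barrier or survive irradiation of the diet, belong to that particular type, and then reach detectable numbers in animals already given USA300. Each step is uncommon, and the separately housed sham animals would reveal a contaminated source shared across groups.

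Transfer between cage mates is far more likely, because mice eat faeces. It makes the cage the sensible unit for analysing the fibre effect, but what passes between them is still the administered strain. Likewise, mutations or plasmid loss over fourteen days would yield descendants of the inoculum, which count as the same strain for this purpose.

Finally, plating could favour one organism over another. Mannitol salt agar admits other staphylococci, but species confirmation and typing remove them from the positives. Low shedding might fall below detection, and carriage might be so universal in germ-free animals that a positive-or-negative score hides a dietary effect. Both affect how many mice score positive without changing which strain those mice carry.

The expectation to enter is therefore essentially 100%, with more than 99% a reasonable working figure. Confidence is high, because the inoculum is the only credible source of ST8 in this system. An exception would require a rare containment failure involving the same sequence type, and that possibility does not justify adding genome sequencing or further strain-specific tests.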